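To size the pores in a gel, software measures how far each empty point lies from the nearest solid. Now trap a droplet of gel inside a pore. The program takes it for a wall, and the pore reads too small. One formulation can appear finer than another merely because it traps droplets.

Pathologists meet something similar in bird tissue. Many small parasites crowd into a blood vessel, whose wall looks like the capsule of a single giant parasite. Giants get overcounted unless someone checks for vessel muscle and lining. In both cases, a boundary has been trusted to say what an object is.

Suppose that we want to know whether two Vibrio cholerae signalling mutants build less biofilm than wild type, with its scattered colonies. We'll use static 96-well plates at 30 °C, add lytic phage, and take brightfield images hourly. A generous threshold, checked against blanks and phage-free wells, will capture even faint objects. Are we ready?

We too are letting boundaries identify things, so we'll admit anything with a similar edge. Our counterpart of the crowded vessel is an aggregate of cells without matrix. Matrix-deficient strains can form these after lysis, while wild type doesn't, so, like the droplets, they bias one side of the comparison. Here the error runs upward, and we could declare defective mutants normal.

So we need one more control: a matrix synthesis knockout, grown with phage for the entire experiment, on which to calibrate segmentation. Its aggregates tend to be larger than true colonies. Set a maximum area that removes them and keeps mature wild-type colonies, and use it everywhere. Check that the knockout falls near zero in separate wells, then verify the ranking with a matrix reporter.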